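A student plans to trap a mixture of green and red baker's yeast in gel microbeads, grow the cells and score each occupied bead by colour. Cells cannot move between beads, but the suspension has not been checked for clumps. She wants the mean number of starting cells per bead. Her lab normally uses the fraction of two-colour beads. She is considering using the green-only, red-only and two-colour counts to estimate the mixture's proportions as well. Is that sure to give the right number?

**1. What can go wrong with the lab's usual calculation?**

It assumes that both colours supply half of the founders. With independent loading, unequal shares make two-colour beads rarer, so their fraction gives only a lower bound. Linked plant DNA virus replicons delivered by Agrobacterium can be skewed enough to lose about half of the estimate. For yeast, imbalance is a risk to check, and its size could be quite different.

**2. Is her alternative sure to work?**

No. It removes the equal-share assumption, but still requires independent, Poisson-distributed founders. Clumps would break that requirement, because several cells of one colour could enter together. The recipe's accuracy against a known founder number also isn't established. It is still the sensible calculation to start with, and it costs almost nothing extra.

**3. What should she do?**

First, she should inspect the suspension, disperse any clumps and confirm that both strains grow in the beads. Single-colour beads will set her thresholds.

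Next, she should count green-only (G), red-only (R) and two-colour (B) beads in three independent preparations. The colour means are λg = ln(1 + B/R) and λr = ln(1 + B/G). The total is λ = λg + λr, and the green share is p = λg/λ.

She should compare λ with 4 artanh(f), where f = B/(G + R + B). A gap beyond the error between preparations means that the equal-share value is too low.

To pool, she should fit one λ and a separate p per preparation, maximising the sum of G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr). Here Pg = (exp(pλ) − 1)/(exp(λ) − 1), and Pr replaces p with 1 − p. Bootstrapping preparations gives a rough interval.

Finally, she should count cells directly in fresh beads, including empty ones, and allow for viability. If that mean agrees with λ, she can adopt the colour method. If not, she should use the direct counts.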